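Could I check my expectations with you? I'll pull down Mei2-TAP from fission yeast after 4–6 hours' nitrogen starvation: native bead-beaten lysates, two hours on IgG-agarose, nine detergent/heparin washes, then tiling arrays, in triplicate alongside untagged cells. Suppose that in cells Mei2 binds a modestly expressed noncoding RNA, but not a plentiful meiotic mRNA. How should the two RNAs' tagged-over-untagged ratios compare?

Abundance alone should not raise the ratio. A plentiful mRNA will stick to agarose, IgG and tube walls and may give a bright array signal, but it does so in the untagged sample too, so that background largely divides out.

Binding to Mei2 itself after lysis would not divide out. Bead beating mixes compartments, and two hours without cross-linking allows exchange. To rival a real target, however, the mRNA would need a similar fraction of its molecules captured and retained. It competes with a vast excess of ribosomal and other RNA, while nine washes with detergent and heparin, a polyanionic RNA competitor, preferentially remove weak contacts. Slight enrichment is possible, but a reversal would require a stable, specific site, which nothing here suggests.

Heparin could also strip some real complexes or, if carried over, inhibit reverse transcription. Specific complexes commonly survive such washes, and carryover should affect both samples similarly, so the likely cost is yield.

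The noncoding RNA should therefore have the clearly higher tagged-over-untagged ratio, with the meiotic mRNA near the bulk background, about one after normalisation, even if its raw signal is stronger. The exact enrichment will be less certain if the noncoding RNA's untagged signal approaches the array's detection floor.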